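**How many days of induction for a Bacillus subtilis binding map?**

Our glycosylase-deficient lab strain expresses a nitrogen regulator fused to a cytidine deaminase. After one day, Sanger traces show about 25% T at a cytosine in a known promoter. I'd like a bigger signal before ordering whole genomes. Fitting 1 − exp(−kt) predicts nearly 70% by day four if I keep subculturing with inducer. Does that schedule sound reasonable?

**Accepted answer**

I would expect day four to come in below your present 25%. Your equation treats edited and unedited bacteria as equal competitors. The fusion also mutates other promoters and genes, so cells carrying your marker may be handicapped even if the marker itself is harmless. That is the likely, though unconfirmed, reason why signal can top out around 24 hours and then drop across targets under continuous induction.

For scale, ignoring fresh edits, the odds shrink by 2^(−sg), where s is the fractional growth deficit and g counts generations. A hypothetical 15% deficit over 14 generations takes 25% to about 7%.

Replace the extrapolation with measurements. Start induction near OD600 1.0, make a fivefold dilution with new inducer every 12 hours, and bank cells at 12, 24, 36, 48 and 72 hours. Check the most edited base in several known promoters, both strong and weak, and submit whichever harvest is highest. Bacillus may have its own timing, but if you must order without checking, use day one.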